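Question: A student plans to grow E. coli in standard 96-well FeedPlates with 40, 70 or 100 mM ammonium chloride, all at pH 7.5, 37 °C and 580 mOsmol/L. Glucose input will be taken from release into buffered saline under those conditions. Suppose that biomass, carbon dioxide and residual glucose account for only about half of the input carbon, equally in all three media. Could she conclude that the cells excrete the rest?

Model answer: The outputs are measured in the cultures, but the input is measured in a proxy. If something absent from the proxy lowers delivery, material that never arrived is booked as material lost. Varying that ingredient exposes nothing if its effect is already complete at the lowest dose.

The saline contains no ammonium, whereas every culture has at least 40 mM. In standard plates, the apparent release rate falls by about half as ammonium rises to 20 mM, then stays flat to about 105 mM. All three inputs would be overstated about twofold, producing the same deficit without any excretion. Some glucose possibly reacts with ammonia in the matrix, though the products are unidentified.

She therefore could not draw that conclusion. She should measure release from her own plates into each actual medium without cells, taking three separate wells per time point and correcting for evaporation. A straight-line fit should give roughly 0.09 mg/h plus an initial 0.9 mg. She should then redo the balance with her fitted values as the glucose input.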